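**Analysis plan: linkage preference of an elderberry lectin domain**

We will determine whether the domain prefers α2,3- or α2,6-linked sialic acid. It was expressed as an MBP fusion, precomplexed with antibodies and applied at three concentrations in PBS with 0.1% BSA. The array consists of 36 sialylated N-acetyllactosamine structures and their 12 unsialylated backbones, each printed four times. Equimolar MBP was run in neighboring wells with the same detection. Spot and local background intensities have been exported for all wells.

**Tag contribution.** MBP produces false positives when an array presents malto-oligosaccharides or related α-glucans. On such slides, maltose can leave residual binding and maltotriose is the better competitor. Every glycan here is an N-acetyllactosamine structure, so the tag has no printed ligand. We will analyze the existing scans, with no need to repeat them with a competing sugar.

**Signal calculation.** We will exclude physically damaged spots, subtract local background from each spot's median intensity, and report the mean and standard deviation across replicates. Saturated spots will be omitted from quantitative comparisons.

**Binding calls.** A glycan will count as bound when all its usable replicates are clearly above background and the corresponding MBP control spots are negative. That routine control also covers binding by the detection antibodies.

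**Linkage comparison.** We will compare α2,3 and α2,6 structures that share a backbone, using the unsialylated version to establish dependence on sialic acid. We will report a preference if its direction is consistent across backbones and across the concentrations that give measurable, unsaturated signals.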